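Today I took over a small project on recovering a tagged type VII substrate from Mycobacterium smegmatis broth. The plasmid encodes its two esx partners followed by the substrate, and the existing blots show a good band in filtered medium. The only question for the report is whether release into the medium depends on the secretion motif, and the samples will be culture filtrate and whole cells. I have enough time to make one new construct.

Most people would start by changing the motif tyrosine to alanine, and here so will I. That mutant can mislead as a control for Genapol surface extraction, because protein may stay extractable after release has stopped. For that purpose I would delete the upstream esx pair. My report concerns only the medium, however, and the point mutation tests exactly what is being asked. I will blot matched amounts of filtrate and cells from both strains, include a lysis marker, and look for loss of the filtrate band while the protein is still produced.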